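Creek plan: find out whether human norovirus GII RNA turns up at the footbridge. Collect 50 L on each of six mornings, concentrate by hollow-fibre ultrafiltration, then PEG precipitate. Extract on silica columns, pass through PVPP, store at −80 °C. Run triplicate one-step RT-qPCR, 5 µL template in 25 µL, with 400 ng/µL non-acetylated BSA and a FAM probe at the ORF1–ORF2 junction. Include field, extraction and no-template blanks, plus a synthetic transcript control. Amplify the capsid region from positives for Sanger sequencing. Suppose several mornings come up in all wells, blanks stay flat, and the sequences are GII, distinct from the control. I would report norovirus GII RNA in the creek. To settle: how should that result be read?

Consider first whether repeated positives are plausible at these volumes. If 50 L ends up in roughly 100 µL of extract, each well represents at most 2.5 L, or about 250 mL at a guessed 10% recovery. Getting all three wells positive takes a few copies per well, which means some tens of copies per litre of creek water. Sewage can carry roughly 100,000 copies per litre or more, so even a heavily diluted input could supply that.

Ultrafiltration and PEG also concentrate humic substances, which might overwhelm the PVPP and BSA. But inhibition, like poor recovery or RNA decay, suppresses signal. It would weaken a negative morning or a concentration estimate, without explaining your positives.

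Contamination is the more relevant threat. The synthetic transcript is the most concentrated likely source, but your sequences differ from it. Carryover of the short diagnostic amplicon could light up wells, yet it could not supply the longer capsid sequence. Contamination from equipment, reagents or earlier capsid products would have to recur over several mornings while sparing the field, extraction and no-template blanks, which is unlikely. Nonspecific probe signal would not yield GII sequence either.

Two limits concern meaning. Some GII genotypes circulate in pigs, so the word “human” rests on the genotype, which your capsid reads should already reveal. RNA can also persist in damaged particles, so detection does not establish infectivity. Your proposed wording claims neither a host nor infectious virus. Norovirus has no DNA stage, so a natural DNA template is not a credible alternative.

I would go ahead and report it as you propose: norovirus GII RNA was present in creek water at the footbridge on those mornings. With repeated detection, clean blanks and sequences distinct from the control, the risk of a false positive is low, and I would be highly confident in that reading.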